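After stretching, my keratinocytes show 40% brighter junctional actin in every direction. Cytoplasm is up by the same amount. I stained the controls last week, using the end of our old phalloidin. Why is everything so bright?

The likeliest explanation is that your controls are dim. They were stained in a different session with the last of an old phalloidin stock, and a week in storage can weaken them further because phalloidin gradually dissociates. An equal rise at junctions and in cytoplasm, in every direction, is just what a staining difference would produce. Your junction-to-cytoplasm ratio is unchanged, so these data show no junctional enrichment with stretch.

Imaging is the next suspect if the two sets were acquired on different days. Compare laser power, gain and exposure in the metadata, and check whether cell-free background or another channel also rose. Stretching thins the membrane and can shift focus, which matters if you image through it. A real global increase in F-actin is possible, but this comparison can't establish one.

The quickest check is to stain a spare fixed control and a stretched sample together with the new phalloidin, then image them back to back. If you have no spares, restaining both existing samples gives a rough answer. A gap that closes points to staining.

For the proper repeat, seed both groups on identical membranes and fix them together in 4% methanol-free formaldehyde for 10 to 15 minutes. Permeabilise in 0.1% Triton for five minutes and stain from one master mix, typically around 100 to 200 nM for 30 to 60 minutes. Image within a day or two, with unsaturated settings chosen on the brightest sample. Aliquot the new stock and keep it dark at minus 20°C.

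Measure background-subtracted junctional and cytoplasmic intensities as well as their ratio, using E-cadherin to define the junctions, across three independent experiments. You can still use the current images for cell shape and fibre orientation. If the 40% survives matched staining, confirm it with an F-actin to G-actin fractionation, which doesn't depend on phalloidin staining.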